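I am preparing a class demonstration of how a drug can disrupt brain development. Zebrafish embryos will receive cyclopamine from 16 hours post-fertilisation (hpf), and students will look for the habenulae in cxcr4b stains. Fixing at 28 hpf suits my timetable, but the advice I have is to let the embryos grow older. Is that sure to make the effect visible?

Yes, later scoring detects habenular loss when cyclopamine blocks Hedgehog from 16 hpf. At 28 hpf, even untreated embryos have little or no habenular signal, and students could mistake two patches beside the midline for habenulae. Such patches persist even in smoothened mutants. The later schedule works, though the advice does not come from testing both schedules together.

Fix treated embryos and stage-matched vehicle controls at 36 hpf. Have students check eye staining, then score lateral habenular cxcr4b, excluding the pineal. Prepare 48 hpf brn3a stains as confirmation.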